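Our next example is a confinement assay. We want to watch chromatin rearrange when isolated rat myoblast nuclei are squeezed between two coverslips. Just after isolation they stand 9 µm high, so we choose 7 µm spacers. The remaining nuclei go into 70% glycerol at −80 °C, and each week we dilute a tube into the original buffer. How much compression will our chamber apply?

It may apply none. Nuclei kept this way can remain about a third shorter once the glycerol is diluted. Multiply nine by 0.67 and you get about six micrometres, which never reaches the upper coverslip. That factor is a tentative estimate borrowed from human nuclei, so check it. Take calibrated stacks of at least 20 fresh and 20 thawed nuclei from one batch, using your assay's buffer, glass and timing. Then choose spacers from the thawed heights, and calculate each nucleus's compression from its own starting height.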